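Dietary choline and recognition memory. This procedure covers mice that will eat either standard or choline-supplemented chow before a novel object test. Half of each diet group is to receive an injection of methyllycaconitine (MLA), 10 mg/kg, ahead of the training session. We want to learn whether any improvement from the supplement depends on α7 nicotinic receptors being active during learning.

1. Add three pilot groups before committing the diet cohort: vehicle, an established selective α7 agonist, and the agonist with MLA. Match the main experiment's route, timing and task, because laboratories have mixed results with this antagonist.
2. See whether MLA removes the agonist's benefit. Potency in vitro is no guarantee, as this dose appears, from sparse data, to bind just a sixth or so of α7 receptors in mouse brain. Choline could act through those left available.
3. Consider selecting the blocker by its measured occupancy instead. The desensitizing ligand NS-6740 occupies almost all brain α7 at 10 mg/kg subcutaneously. Dosing 40 minutes before training, 10 minutes ahead of the agonist, works against BMS-933043 in male C57Bl/6 mice. Transfer to a dietary treatment isn't established, so pilot it.
4. Give some standard-chow mice only the blocker, preferably at a delay they normally manage, to expose any memory impairment.
5. Accept a well-controlled loss of benefit as evidence for α7. If the benefit outlasts unvalidated MLA, write "inconclusive" and keep pursuing the receptor.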